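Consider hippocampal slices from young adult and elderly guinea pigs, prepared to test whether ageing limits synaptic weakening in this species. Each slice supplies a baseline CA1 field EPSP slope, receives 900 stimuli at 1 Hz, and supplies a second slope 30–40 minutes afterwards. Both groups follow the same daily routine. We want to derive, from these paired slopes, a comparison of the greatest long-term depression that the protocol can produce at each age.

Define the observed depression as D = 100 × (1 − final slope / baseline slope). A slice's ability to depress builds up over hours after cutting, so write D(t) = C × f(t). Here C is capacity, t is the time from dissection to the train, and f climbs from near zero towards one.

At a shared time,

D_old / D_young = (C_old / C_young) × (f_old(t) / f_young(t)).

Matching t cancels the last factor only if both ages follow the same curve. In rats, the aged curve rises later. If f_old is half of f_young, equal capacities look like a twofold deficit. Averaging over the day still carries this bias.

The factor reliably drops out when both values of f approach one, that is, when both groups have plateaued. Accordingly, start trains about 5–7 hours after dissection, with times balanced between ages. That range derives from one laboratory's rats, so plot D against t for your guinea pigs and estimate C only where both plots are flat. This gives capacity in the slice. Report 3–5 hour values too, since either period might better resemble the living animal.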